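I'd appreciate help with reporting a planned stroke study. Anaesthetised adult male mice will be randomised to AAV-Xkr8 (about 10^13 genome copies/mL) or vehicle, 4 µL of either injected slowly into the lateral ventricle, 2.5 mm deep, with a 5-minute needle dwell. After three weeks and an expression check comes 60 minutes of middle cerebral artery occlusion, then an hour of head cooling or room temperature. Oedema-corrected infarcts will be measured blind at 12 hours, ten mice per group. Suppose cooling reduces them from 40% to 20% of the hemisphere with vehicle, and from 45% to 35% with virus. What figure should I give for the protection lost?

If your conclusion proved wrong despite good expression and clean surgery, I would look first at what vehicle cannot reproduce: about 4 × 10^10 vector genomes and their capsids. Vector inflammation could alter the infarct. However, your uncooled virus group accounts for a general worsening, so the vector would have to interfere with cooling itself, enough to halve its benefit. Three weeks after an ordinary dose, that seems unlikely, although a control AAV would be needed to assign the effect strictly to Xkr8.

I would also consider a ceiling. If 45% represented the entire territory at risk, it could conceal extra injury and compress the apparent benefit. Mouse middle cerebral artery infarcts can exceed that size, so I doubt this explains a halving.

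Cooling saves 20 percentage points with vehicle and 10 with virus. I would report that AAV-Xkr8 treatment reduced protection at 12 hours by 10 percentage points of hemisphere volume, or half the absolute benefit, with the confidence interval for the treatment-by-cooling interaction. Proportionally, infarct reduction falls from 50% to 22%, a loss of about 56%, so name your scale. Avoid quoting the 15-point gap between cooled groups, which includes the 5-point difference present without cooling.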